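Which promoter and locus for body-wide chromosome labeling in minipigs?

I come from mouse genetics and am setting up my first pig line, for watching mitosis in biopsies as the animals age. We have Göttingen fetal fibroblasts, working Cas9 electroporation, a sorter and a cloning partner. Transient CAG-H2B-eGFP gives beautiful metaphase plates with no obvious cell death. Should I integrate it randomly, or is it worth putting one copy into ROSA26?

I would choose a third option, a heterozygous knock-in that uses the native beta-actin (ACTB) promoter.

Mouse experience misleads here. Randomly integrated CAG-H2B-eGFP can give thriving pig cells and normal litters, followed at three to five months by axonal degeneration and loss of coordination requiring euthanasia. The suspect is an overload of the fusion itself, as pigs tolerate CAG-driven free GFP. Single-copy CAG at ROSA26 is untested for this purpose, and a safe harbor cannot protect against a harmful protein.

The ACTB route is about half as bright, which still shows live chromosomes on a standard fluorescence microscope, and it can produce healthy, fertile adults.

1. Cut within the 3′ untranslated region, without disturbing the coding sequence, stop codon or native polyadenylation signal.
2. Co-deliver a circular donor ordered as left arm, encephalomyocarditis virus internal ribosome entry site, porcine H2B-eGFP, right arm. Make each arm about 1 kb. Leave out promoters, drug markers, extra polyadenylation signals and any intact guide target.
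3. Wait about four days, sort the roughly 2% that fluoresce, and expand single cells.
4. Genotype with primers beyond the arms for both junctions and a retained wild-type allele. Give your partner heterozygous colonies with consistent nuclear signal, and resist ranking them by intensity.
5. Hold off on a large herd until founders and their young have sound gait well after five months. If signs appear, have the brain, spinal cord and muscle examined.
6. Outcross to wild types, which gives around half carriers. Homozygotes have not been evaluated.
7. Confirm that GFP overlaps DAPI in cryosections of each biopsy tissue. Use anti-GFP antibody on paraffin sections, where native fluorescence is lost.

Do not skip step 5. The track record is short, especially for aging work, and effects of integration method, matrix attachment regions or drug selection have not been separated from dose.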